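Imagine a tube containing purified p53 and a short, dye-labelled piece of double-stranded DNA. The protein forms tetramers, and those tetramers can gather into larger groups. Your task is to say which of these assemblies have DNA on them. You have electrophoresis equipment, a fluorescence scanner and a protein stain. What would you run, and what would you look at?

A hasty answer would call every large cross-linked band a DNA complex. But fixed p53 makes those bands with no DNA in the tube. You have to look at the dye.

Now, you may object that there is no point scanning an SDS gel. Glutaraldehyde is poor at reacting with duplex DNA, so surely the detergent strips the probe away? Yet mildly fixed p53 keeps short duplexes with it through a cold run. You find them at the tetramer, the double tetramer and the triple.

So let the complexes form, and give them about 0.025% glutaraldehyde for twenty minutes at 25°C. Leave them unheated, keep their time in SDS equal, and run the gel at four degrees. Scan it, then stain it. Each band now has an apparent size and a reading of the DNA it kept.

We know this for purified human and mouse p53. With another protein, first run three fixed controls alongside: probe alone, protein alone, and a non-binding protein with probe. If you see no oligomers, adjust fixation. If the oligomers carry more dye than the controls, proceed. Otherwise, use a native shift.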